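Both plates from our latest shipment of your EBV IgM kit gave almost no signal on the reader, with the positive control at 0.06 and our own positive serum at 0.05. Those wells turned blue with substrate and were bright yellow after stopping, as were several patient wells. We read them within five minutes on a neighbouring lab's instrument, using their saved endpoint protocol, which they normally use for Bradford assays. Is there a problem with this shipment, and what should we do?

The shipment is very likely fine, and the plates were almost certainly read at the wrong wavelength. Bradford protocols measure at 595 nm, where the yellow stopped product barely absorbs. The colours you saw show that the detection chemistry worked.

Please check the wavelength in the exported file, then create a new protocol at 450 nm, with a 620 to 650 nm reference if the kit insert specifies one.

If the plates are still within the insert's reading window, typically 30 minutes, reread them now. A later reading can confirm the explanation, but patient samples will need repeating, and the original values cannot be converted or reported.

If the controls still fail at 450 nm, try another reader and send us the lot number, raw data and a plate photograph.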